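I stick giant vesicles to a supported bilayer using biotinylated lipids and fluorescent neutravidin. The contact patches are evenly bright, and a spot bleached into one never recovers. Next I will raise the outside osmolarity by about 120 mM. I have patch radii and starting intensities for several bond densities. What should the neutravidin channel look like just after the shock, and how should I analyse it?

Best answer: Expect dark holes in a bright patch. Your bleach result suggests that bonds must stay put, or break in place and leave even fluorescence, but bleaching tests only thermal motion. Water leaving the vesicle forms blisters between the membranes. These stretch the bonds and drive them toward close contact far harder than diffusion does. Even a nearly saturated layer gives way, seemingly like a jammed colloid, though its yield stress is unmeasured.

1. Check that blisters can open. The osmotic pressure jump ΔΠ must exceed roughly c√(k·kBT), with c the bond density, k the bond stiffness and kBT the thermal energy. Expect almost nothing at 25 mM, but up to about half the patch fractured at your dose.

2. Draw linker-free holes without prominent rims, and enlarge the patch by roughly their area. With bonds conserved, background brightness scales as initial area divided by remaining adhered area, so it may barely change.

3. Position the holes. Fractional penetration from the edge scales as √(D/(RKΔΠ)), where D is solute diffusivity in the gap, R is patch radius and K is membrane water permeability.

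4. Scale their size and spacing as √(αz/K), where α is Darcy water mobility and z is gap height. Crowding lowers D and α, so your densest patches should have small peripheral holes, and sparser ones larger, more widespread holes. Experimental support for these scalings is only qualitative.

5. Image lipid and neutravidin separately from the first seconds. Match holes to membrane domes, then integrate background-subtracted neutravidin intensity over the adhered area. A steady total supports displacement, while loss beyond photobleaching suggests breakage. Evidence for conservation is limited, so do check.

Analyse the early frames. Over several to tens of minutes, bonds appear to arrest again and may break, and blisters may bud.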